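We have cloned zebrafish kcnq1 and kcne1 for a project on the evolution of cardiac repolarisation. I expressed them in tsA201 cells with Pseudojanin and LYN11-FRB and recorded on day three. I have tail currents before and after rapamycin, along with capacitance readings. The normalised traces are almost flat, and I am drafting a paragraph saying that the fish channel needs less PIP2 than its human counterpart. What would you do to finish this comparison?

A pre-rapamycin trace comes from a cell that has already lived with active phosphatase for days. Rapamycin only concentrates Pseudojanin at the membrane. Even without it, enzyme plus anchor can suppress nearly all KCNQ1/KCNE1 current, so your flat traces could come from an extremely sensitive channel that was already mostly shut.

Recruitment does work well for KCNQ channels in some hands, so test this directly for both species.

First, transfect the fish and human channels in parallel. Give each four conditions: no extra constructs, catalytically dead Pseudojanin with anchor, active enzyme with anchor, and active enzyme without it. Include each single-activity version with anchor to separate PI4P from PIP2 effects.

Next, patch 10–25 fluorescent cells per condition on the same day after transfection. Retain every technically sound recording, however tiny its current. Collect a voltage family two minutes after break-in, before any drug.

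Then make the decisive comparison. Divide peak tail and end-of-pulse amplitudes by capacitance, and calculate at each voltage:

Basal inhibition = 1 − (mean test density / mean dead-control density).

Use each species' own dead control, since the clones may express differently. Check the dead and unanchored groups against channel-only cells, and compare anchored with unanchored enzyme to see how much the anchor contributes.

If the fish baseline is intact, compare its after/before rapamycin ratio with time-matched dead controls. A flat response would then support your paragraph, provided recruitment worked. If the baseline is depressed, report that loss, because the flat response concerns only what survived. For acute depletion, try a voltage-sensitive phosphatase, or reduce expression and remeasure the baseline.

Finally, assay surface and total channel protein alongside an export-blocker control to exclude a loss of channels. Membrane-localised Tubby would not prove that the baseline was spared. Describe any species difference as apparent PIP2 sensitivity, since these currents measure neither lipid levels nor binding.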